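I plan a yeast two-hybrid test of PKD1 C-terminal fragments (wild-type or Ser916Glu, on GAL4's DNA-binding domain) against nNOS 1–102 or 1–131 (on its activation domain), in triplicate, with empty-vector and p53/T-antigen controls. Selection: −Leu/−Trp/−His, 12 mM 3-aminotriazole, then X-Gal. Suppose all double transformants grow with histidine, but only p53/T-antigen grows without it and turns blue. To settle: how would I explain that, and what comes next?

Growth with histidine shows that both plasmids are present, and the p53/T-antigen result shows that the reporters work. Neither shows that the test fusions are functional.

One concern is that the excised nNOS fragments might misfold. To explain the whole result, both would have to fail. PDZ domains are compact, independently folding modules that generally work well in yeast, and these constructs cover the core domain, with 1–131 also including the adjoining beta-finger. Misfolding is therefore unlikely, although expression is worth checking.

A second concern is that 12 mM 3-aminotriazole could suppress a weak interaction while sparing the strong positive control. This is plausible for marginal binding, but the absence of blue colour adds evidence against a robust interaction, provided lacZ is also scored on colonies grown with histidine.

Sequence preference offers a simpler explanation. Assuming this is protein kinase D1, the tail ends in Val-Ser-Ile-Leu, a class I PDZ ligand with Ser916 at position −2. The nNOS groove favours ends resembling Asp/Glu-X-Val. Ser916Glu supplies the acidic residue but retains the terminal leucine, and glutamate only approximates phosphoserine, so neither bait need bind.

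The likeliest reading is that the PKD1 tail does not appreciably bind the nNOS PDZ domain, with or without the phosphomimetic change. To secure that conclusion, blot for the fusions, confirm that the baits end at the native C-terminus, test both preys against a known ligand such as the CAPON tail, and repeat with less 3-aminotriazole. The next substantive experiment is co-immunoprecipitation of the full-length proteins from mammalian cells, with and without PKD1 activation. If they associate, tail and domain deletions can locate the contact, which may lie entirely outside these fragments.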